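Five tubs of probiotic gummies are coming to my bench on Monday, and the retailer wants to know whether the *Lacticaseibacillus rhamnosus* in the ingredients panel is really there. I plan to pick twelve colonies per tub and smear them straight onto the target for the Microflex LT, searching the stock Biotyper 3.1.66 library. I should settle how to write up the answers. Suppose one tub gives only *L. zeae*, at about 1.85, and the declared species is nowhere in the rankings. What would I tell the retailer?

Some *L. rhamnosus* from supplements comes out as *L. zeae* at 1.700–1.999 when spotted directly on this system. So that tub would probably contain just what it claims. The rankings wouldn't persuade me otherwise, because an isolate can miss its own species even when the library holds many spectra for it.

If I copied the name off the screen, I would risk accusing a correctly labelled product. Retreating to "*Lacticaseibacillus* sp." would leave the retailer's question unanswered. Could I send it for 16S sequencing? No, that doesn't reliably tell these relatives apart.

What I need is the PrI/RhaII primer pair, which amplifies *L. rhamnosus* and gives no product from *L. zeae*. I must allow 72 h for anaerobic regrowth on MRS at 37°C, followed by DNA extraction and PCR with positive and negative controls. Nearly every such isolate should give a band.

I'll order those primers today, along with a second species-specific pair for confirmation. Once both reactions are positive, I'll tell the retailer that the tub contains *L. rhamnosus*.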